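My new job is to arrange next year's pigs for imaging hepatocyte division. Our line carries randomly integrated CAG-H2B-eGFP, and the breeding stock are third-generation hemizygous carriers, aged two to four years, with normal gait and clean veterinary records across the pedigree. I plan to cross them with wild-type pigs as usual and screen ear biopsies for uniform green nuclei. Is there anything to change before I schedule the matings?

Replacing this herd because of its promoter would waste a good line. Strongly expressed, randomly integrated CAG-H2B-eGFP can bring on neurological disease in pigs at three to five months, which is why piglet checks alone cannot qualify a new line. Our carriers, however, are healthy years beyond that age, across generations. That adult record is the evidence I need, and crossing to wild type won't raise the transgene dose. I'll keep the line, book the usual matings and select piglets by their ear biopsies.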